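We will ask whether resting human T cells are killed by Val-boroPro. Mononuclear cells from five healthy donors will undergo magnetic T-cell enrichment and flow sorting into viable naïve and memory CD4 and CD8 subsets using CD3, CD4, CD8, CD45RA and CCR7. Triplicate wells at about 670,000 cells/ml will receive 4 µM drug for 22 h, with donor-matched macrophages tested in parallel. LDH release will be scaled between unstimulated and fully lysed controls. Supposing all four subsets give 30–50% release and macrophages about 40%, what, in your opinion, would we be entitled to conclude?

The first consideration is whether small resting lymphocytes supply enough LDH. At 670,000 cells/ml, a 100 to 200 µl well holds roughly 70,000 to 130,000 cells. Each contains much less LDH than a macrophage, but that number normally gives a usable signal. Scaling each subset to its own unstimulated and lysed controls accounts for cell size, serum background and spontaneous release, provided the two controls are well separated. LDH is also stable enough over 22 hours that decay would cause only a modest underestimate.

A second possibility is that contaminating monocytes supply the signal. Enrichment followed by sorting should leave roughly 1% or fewer. Even with five times the LDH per cell and complete lysis, they would contribute about 5% of the total. Reaching 30–50% would take around 8–17% contamination in all four subsets, which is implausible. Killing through factors released by so few cells is also much less likely than direct action.

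The third consideration is dose. At 4 µM there are a few billion drug molecules per cell, so depletion is negligible. Val-boroPro cyclises reversibly at neutral pH, but this concentration is well above that needed to inhibit DPP8 and DPP9, and the macrophage response confirms activity. It is also far too low to suggest nonspecific membrane disruption.

The supported conclusion is that Val-boroPro causes lytic death in a substantial fraction of resting human T cells, naïve and memory, CD4 and CD8, most likely by acting on them directly. Release of 30–50% corresponds approximately to that share of otherwise surviving cells, and is comparable to the macrophage response at this dose and time, without establishing equal potency or kinetics. Pyroptosis through CARD8, caspase-1 and gasdermin D is the likely mechanism, but claiming it would require inhibitor, cleavage or knockout evidence.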